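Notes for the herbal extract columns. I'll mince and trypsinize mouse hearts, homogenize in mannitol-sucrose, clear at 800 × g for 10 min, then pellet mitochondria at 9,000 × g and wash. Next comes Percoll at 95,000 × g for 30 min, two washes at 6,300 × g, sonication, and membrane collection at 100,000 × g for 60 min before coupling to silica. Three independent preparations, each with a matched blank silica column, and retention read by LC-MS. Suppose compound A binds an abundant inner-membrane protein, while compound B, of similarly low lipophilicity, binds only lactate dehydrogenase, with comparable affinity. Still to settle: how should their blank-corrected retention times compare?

Blank-corrected retention depends on the amount of accessible binding protein divided by the dissociation constant. Since the affinities are comparable, the comparison comes down to how much of each target reaches the column. The matched blank accounts for adsorption to the support, and similarly low lipophilicity makes differential partitioning into membrane lipid a minor concern.

The main risk is that lactate dehydrogenase, which is plentiful in heart cytosol, carries through and retains B. A silica blank would not correct for that. However, the enzyme is soluble and stays mostly in the supernatant at 9,000 × g. The wash, Percoll separation and two further washes each remove more. Sonication then releases trapped soluble contents, and free enzyme largely remains in the supernatant when membranes are collected at 100,000 × g. As a rough illustration, even 10% carryover at each of five separations would leave one part in 100,000. A small membrane-associated or vesicle-trapped pool could survive better than that, but it would have to approach the molar amount of an abundant inner-membrane protein to make B resemble A. That is unlikely after a procedure that enriches one target while depleting the other. An enzyme assay or immunoblot of the final membranes would readily confirm the depletion.

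A second question is whether A can reach its site. Sonication opens mitochondria and yields inner-membrane fragments and vesicles, many of them inverted. Orientation and coupling may hide some sites and reduce the size of the shift, but they are unlikely to eliminate access to an abundant target.

Compound A should therefore show the longer, positive blank-corrected retention in all three preparations, while B should elute close to its blank time, giving a corrected value near zero. The size of A's shift will depend on its actual affinity and the amount of active protein coupled.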